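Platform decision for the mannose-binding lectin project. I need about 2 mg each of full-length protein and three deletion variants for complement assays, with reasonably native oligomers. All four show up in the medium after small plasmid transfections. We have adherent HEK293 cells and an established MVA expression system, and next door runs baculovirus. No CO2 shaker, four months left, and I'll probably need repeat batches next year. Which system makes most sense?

I'd use your adherent HEK293 cells and make stable pools. They already secrete all four proteins, they make the collagen modifications MBL needs to oligomerise, and next year's batches will only need a thaw.

1. Transfect now and select for two to three weeks, typically with 1 to 2 µg/ml puromycin if that's your marker. Skip cloning and freeze each pool early.
2. Expand into multilayer flasks. At an assumed 1 to 2 mg/l and 50% recovery, budget 2 to 4 litres per construct, then adjust to measured yields.
3. Near confluence, wash and switch to serum-free medium to avoid bovine lectins. Add fresh ascorbate at 50 µg/ml daily for hydroxylation, and collect three or four harvests, three days apart.
4. Capture on mannan-agarose in 10 mM calcium and elute with mannose or EDTA. Variants lacking the lectin domain or binding weakly will need a tag.
5. Check oligomers by non-reducing blot and gel filtration, then test C4 deposition. Do this on an early full-length harvest before scaling up.

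Allow about ten to twelve weeks. Run PEI transients during selection for early material, and scale those up if a pool disappoints.

MVA would mean making four recombinants and reinfecting for every batch. Insect cells hydroxylate collagen poorly, so baculovirus only suits variants without that region, and mixing hosts would confound your comparison.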